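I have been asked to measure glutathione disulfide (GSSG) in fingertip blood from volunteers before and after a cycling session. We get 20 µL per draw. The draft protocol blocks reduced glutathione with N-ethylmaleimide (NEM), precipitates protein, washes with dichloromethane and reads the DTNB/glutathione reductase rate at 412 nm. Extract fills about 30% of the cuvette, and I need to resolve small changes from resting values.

With that much extract, my wash solvent matters. Dichloromethane costs about half the rate, probably because some dissolves in the aqueous layer and inhibits the reductase. Chloroform and ethyl acetate cost more. Matched standards would fix the bias, but I also need the signal.

I will shake each supernatant with five volumes of 1-octanol for two minutes, spin and discard the upper layer, three times in all. That should preserve about 95% of the rate without evaporation. The evidence is limited, so I will first compare a processed standard with GSSG in buffer.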